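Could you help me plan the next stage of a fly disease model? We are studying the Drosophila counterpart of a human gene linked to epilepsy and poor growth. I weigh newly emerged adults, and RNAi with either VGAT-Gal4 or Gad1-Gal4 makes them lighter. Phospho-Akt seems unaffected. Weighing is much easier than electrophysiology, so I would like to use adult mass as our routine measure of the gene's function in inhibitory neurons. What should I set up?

Your flies did their growing as larvae, when the usual VGAT-Gal4 line also drives expression in the insulin-producing cells (IPCs). These neurons regulate body size and lie outside the Gad1-Gal4 pattern. The two larval patterns differ more broadly as well, and each only partly matches GABA staining. Your crosses could therefore be light for separate reasons, and your assay might report IPC function.

Keep IPCs under consideration despite the phospho-Akt result, as they appear to have effects on size that bypass insulin-like peptides. I would proceed in this order.

1. Map your own stocks with a reporter, co-staining for Ilp2 and GABA. Include larvae at the age when growth begins to lag. Examine adults and any knock-in lines separately, since these patterns may not carry over.
2. Add an Ilp2-Gal4 knockdown, and record mass by sex. Light flies would implicate IPCs, although a few nerve cord neurons are weakly targeted too.
3. Put most of your effort into flies carrying VGAT-Gal4, the RNAi, Ilp2-LexA and LexAop-Gal80. Compare their deficit with the original knockdown's, using matched controls for each. A deficit that vanishes implicates IPCs, one that shrinks suggests multiple sites, and one that persists points to other cells. Pan-neuronal Gal80 and tsh-Gal80 cannot substitute, because both treat IPCs like their brain neighbours.
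4. Check for restored protein or lost reporter in IPCs. Allow for imperfect protection in something like a fifth of larvae, which can resemble an additional site.
5. If Ilp2-Gal4 and Gad1-Gal4 each fall short of pan-neuronal knockdown, use them together. A larger effect nearing that benchmark supports additivity.

Only one gene underpins the functional argument, and an IPC origin for a VGAT-Gal4 phenotype remains unproven. Whatever you find, treat mass as an inhibitory-neuron assay only after an intersectional experiment, checked by GABA staining, ties it to GABA-positive cells.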